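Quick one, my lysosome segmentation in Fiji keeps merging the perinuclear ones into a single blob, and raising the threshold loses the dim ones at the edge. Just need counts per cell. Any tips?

Count intensity peaks with Find Maxima, which separates touching lysosomes without a global threshold.

1. Apply a Gaussian blur with a sigma of about 1 pixel, then Subtract Background with a radius just above a lysosome's, often 5 to 10 pixels.

2. Run Process > Find Maxima with the preview on. Adjust prominence until dim peripheral spots are caught but background isn't, and keep it fixed across conditions.

3. Choose Single Points output and measure each cell's ROI on that image. RawIntDen divided by 255 is your count.

Check a few cells by eye. For stacks, use TrackMate's LoG detector in 3D, since projecting merges spots. If the cluster is saturated, reacquire at lower exposure, and if it's simply unresolved, report its integrated intensity alongside the count.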